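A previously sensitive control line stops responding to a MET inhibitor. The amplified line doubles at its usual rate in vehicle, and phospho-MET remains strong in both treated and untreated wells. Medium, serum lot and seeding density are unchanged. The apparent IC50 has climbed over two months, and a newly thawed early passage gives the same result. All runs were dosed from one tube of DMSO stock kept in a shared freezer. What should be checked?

The inhibitor stock is the prime suspect. Persistent phospho-MET shows that the target is not being inhibited, and the same result in early passage cells argues strongly against acquired resistance. Repeatedly opened DMSO absorbs water, which can precipitate or degrade the compound.

1. Make fresh stock from powder, preferably a new lot, in anhydrous DMSO. Check the calculation, salt form and complete dissolution.
2. Compare old and new stocks at roughly 1, 10, 100 and 1,000 nM for two hours, then blot for phospho-MET and total MET. Include vehicle and a second MET inhibitor, such as 100 nM capmatinib.
3. If the new stock works and the old fails, discard the old tube and repeat a viability curve to confirm that the original IC50 returns.
4. If only the second inhibitor works, suspect the powder or precipitation during dilution. Reorder, or check identity and concentration by LC-MS.
5. If everything fails, check the dilution scheme and pipettes, ideally by having a colleague dose independently, then verify cell identity and mycoplasma status.

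Store the replacement as single-use aliquots at minus 80°C, protected from light, and warm each before opening. Track the control IC50 on every run to catch drift early. Experiments dosed from the old tube over the past two months should be flagged and the important ones repeated, especially any that scored a line as resistant.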